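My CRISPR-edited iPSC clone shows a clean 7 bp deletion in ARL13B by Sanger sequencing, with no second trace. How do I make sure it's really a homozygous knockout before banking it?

The main thing to exclude is a second allele that your PCR can't see. Identical 7 bp deletions do occur, especially with microhomology, but a large deletion or insertion, or copy-neutral loss of heterozygosity, gives the same clean trace.

Start with copy-number ddPCR or qPCR close to the cut, avoiding the deleted bases and using the parent as your two-copy reference. Add a 5 to 10 kb PCR across the site, ideally with nanopore sequencing. Then check flanking SNPs that are heterozygous in the parent. Two copies, no abnormal long product and retained SNPs on both sides make a convincing homozygote. One copy means a deletion, while two copies with lost SNPs suggest loss of heterozygosity. In either case, I'd choose another clone.

Next, confirm that the protein is gone, since exon skipping or a downstream start can rescue a frameshift. Run a western with an antibody recognising a region downstream of the edit, and stain cilia alongside the parent. Mark them with acetylated tubulin and a basal body marker, as they may be short or sparse. If a smaller band appears, sequence the cDNA.

Freeze a few vials now, then check karyotype or SNP array, mycoplasma, identity, pluripotency and the top predicted off-targets before the full bank. Keep a second independent knockout and an unedited sister clone too.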